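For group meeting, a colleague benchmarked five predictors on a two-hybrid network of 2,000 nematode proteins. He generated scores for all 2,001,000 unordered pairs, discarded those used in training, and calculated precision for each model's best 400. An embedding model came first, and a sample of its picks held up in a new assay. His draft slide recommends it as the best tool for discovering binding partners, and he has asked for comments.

The total of 2,001,000 pairs shows that self-pairs were included, since 2,000 proteins form only 1,999,000 pairs of different proteins. The extra 2,000 could fill his list five times over, and their positive rate may be tens of times higher. A model that scores them generously could beat one that ignores them while being worse at finding partners. The new assay cannot settle this as reported, because genuine homodimers pass it too.

He should first tally self-pairs in all five lists and among the confirmations. He should then take the diagonal out of the candidates and held-out positives, still excluding training pairs, draw a new best 400 for every model, and recompute precision and precision-recall area. Self-pairs belong in a second comparison, with random selection and training degree as baselines.

The bench results need the same split, with counts and confidence intervals. If hardly any tested pairs joined different proteins, partner finding remains unvalidated until the new list is assayed.

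His recommendation stands if the advantage persists off the diagonal. If it vanishes, the slide should attribute the lead to predicting self-interaction.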